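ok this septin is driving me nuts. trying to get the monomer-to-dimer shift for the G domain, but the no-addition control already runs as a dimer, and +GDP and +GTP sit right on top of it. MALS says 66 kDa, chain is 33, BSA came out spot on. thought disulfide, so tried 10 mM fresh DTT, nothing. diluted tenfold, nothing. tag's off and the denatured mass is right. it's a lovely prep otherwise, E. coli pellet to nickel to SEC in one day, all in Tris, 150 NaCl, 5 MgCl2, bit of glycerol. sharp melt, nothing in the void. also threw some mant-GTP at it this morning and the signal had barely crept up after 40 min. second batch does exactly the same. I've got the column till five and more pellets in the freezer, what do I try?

Your septin most likely came out of E. coli with nucleotide already bound, so your control is already the G-interface dimer. Slow release from that buried site would explain the mant-GTP too.

Check now: heat 100 µL at about 50 µM to 95°C for five minutes, spin, and scan the supernatant against buffer. A peak near 253 nm with a shoulder at 275 means guanine nucleotide, and one per chain gives about 0.7 at 1 cm.

Meanwhile, equilibrate the column in magnesium-free buffer with 5 mM EDTA, 300 mM NaCl and 10% glycerol. Give an aliquot 15 mM EDTA for an hour at room temperature, then inject. If monomer appears, add back 0.5 mM GDP or GTP with excess magnesium and rerun in magnesium buffer containing 50 µM nucleotide. Use it promptly, since empty septins can aggregate.

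If it won't let go, desalt another aliquot into buffer without magnesium or EDTA and leave it overnight at 4°C with calf intestinal phosphatase, about 10 U/mg. For the next pellet, omit magnesium, wash the nickel at length with 500 mM NaCl, and add EDTA after elution.

If it's verifiably empty and still a dimer, try 500 mM NaCl, then a G-interface mutant to see whether you have an NC dimer instead.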